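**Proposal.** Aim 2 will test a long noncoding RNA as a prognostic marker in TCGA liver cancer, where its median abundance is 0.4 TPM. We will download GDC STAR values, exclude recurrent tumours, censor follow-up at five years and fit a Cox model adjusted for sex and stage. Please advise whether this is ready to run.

**Review.** The aim depends on a single route from raw signal to measurement. Any distortion peculiar to that route escapes the confidence interval, making the answer seem firmer than it is. People studying vesicle fusion meet this when a reproducible fluorescence signal shrinks merely because the two vesicle populations have traded labels.

Here the untested choice is STAR processing. For so scarce a transcript, STAR and legacy RSEM values can correlate at only about 0.4, plausibly owing to annotation and read assignment. Your marker could succeed with one and fail with the other, and we do not know which is more accurate.

Please amend the aim before running it. Record STAR as primary now, then add legacy RSEM values or, since that table omits most long noncoding RNAs, another separately processed quantification that includes yours. Restrict both to the same patients, matching aliquots where possible, and give their correlations and median-split agreement. Scale each by its own standard deviation, then fit Cox models with identical covariates and censoring. Present both estimates and intervals, naming the releases, and claim robustness to processing only if direction and size are similar.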